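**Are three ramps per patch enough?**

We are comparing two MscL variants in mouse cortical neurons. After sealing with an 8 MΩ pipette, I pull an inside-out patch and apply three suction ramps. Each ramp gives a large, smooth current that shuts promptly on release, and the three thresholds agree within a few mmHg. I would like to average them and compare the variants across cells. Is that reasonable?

**Best answer**

Yes, it is. Extra cycling matters in cell-attached recordings, where the cytoskeleton probably shields the membrane at first. There, early sweeps can show small bursts at misleadingly high pressures, and variants may separate only once full responses develop.

Your patches are excised, so much of that support is already gone, and your large, repeatable currents are full responses from the outset. Read the pressure at current onset, average the three values for each patch, and compare the variants with cells as replicates. Keep the pipettes matched between groups.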